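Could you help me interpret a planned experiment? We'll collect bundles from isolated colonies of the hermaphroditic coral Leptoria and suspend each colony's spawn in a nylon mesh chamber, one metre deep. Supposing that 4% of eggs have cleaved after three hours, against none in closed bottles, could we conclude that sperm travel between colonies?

You would be treating an all-inclusive count as the product of one pathway. Anything else yielding the same signal then gets credited to it. Chemists overestimate polymer grafted to cellulose this way, because trapped, unattached particles absorb at the same infrared band.

Your chambers trap parental sperm, so selfing could pass for sperm transport. In Platygyra it can explain such a small percentage completely, even with negative controls, and may surface only hours later. I can only suspect this in Leptoria, but your 4% would be an upper limit.

Only offspring genotypes will decide. Rescore chambers and same-colony bottles at six hours, rear individually isolated embryos, and genotype them alongside the adults. Outcrossed larvae should carry non-maternal alleles, while selfed ones should have only maternal alleles and about half their mother's heterozygosity.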